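Anyone mapping a regulator's DNA binding sites in two bacterial strains might assume that equal induction makes a fair comparison. However, one strain can seem to lack sites that appear at a higher dose, probably because less of its regulator is in the tight-binding, phosphorylated form. Treating samples identically does not ensure that everything of interest clears the detection threshold, and what falls below it gets listed as missing.

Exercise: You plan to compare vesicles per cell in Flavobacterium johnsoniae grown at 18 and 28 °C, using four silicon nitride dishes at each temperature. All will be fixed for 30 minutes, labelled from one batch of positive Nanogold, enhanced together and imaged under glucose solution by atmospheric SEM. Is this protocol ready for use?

Solution: Here too, one uniform treatment is trusted to expose both easy and difficult targets. The gold stands for the single inducer dose, the cells for the readily detected sites, and the vesicles for those that drop out. Vesicles remain ill defined, probably for want of metal, although the cells look convincing. You would undercount at both temperatures and might overlook a real effect.

Unlike the mapping problem, this one is addressed by adding a different stain. Gold alone is inadequate for vesicle counts, so schedule a second day for membrane counterstaining. After enhancement, work in a fume hood and wash with water after each treatment.

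- Apply 2% osmium tetroxide with 1.5% potassium ferricyanide in cacodylate buffer for 20 minutes.
- Apply filtered 1% thiocarbohydrazide for 20 minutes.
- Apply 2% aqueous osmium tetroxide for 30 minutes.
- Leave in 2% uranyl acetate overnight at 4 °C.
- Finish with 0.4% lead citrate for two minutes.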